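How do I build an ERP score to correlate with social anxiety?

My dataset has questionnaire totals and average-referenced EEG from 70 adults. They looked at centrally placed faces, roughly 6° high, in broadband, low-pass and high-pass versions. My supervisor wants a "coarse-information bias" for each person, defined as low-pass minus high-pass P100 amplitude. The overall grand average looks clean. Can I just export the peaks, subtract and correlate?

Check what you would be subtracting first. With stimuli like yours, the high-pass response can dip below zero at O1, O2 and Oz just when the other two peak. Your overall average would still look fine, since the two positive conditions dominate it. The score could then partly reflect a negativity to fine detail, and so could any correlation with anxiety.

This doesn't appear in everyone's data, so draw separate waveforms and 100 ms scalp maps for your three conditions. Make PO7 and PO8 your measurement sites throughout, provided both show a positive peak each time. Settle that before looking at the questionnaires.

Next, give all conditions the same search range. Try 60 to 140 ms and push the end later if peaks approach it. Export each person's tallest local maximum at each electrode, making sure it comes before the N170 and flagging cases without one. Then subtract, average the two sides and correlate.

Don't discard negative scores or surprising latencies, because there is no agreed direction for high-pass differences in size or timing. Some overlap may also remain laterally, so interpret "bias" cautiously.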